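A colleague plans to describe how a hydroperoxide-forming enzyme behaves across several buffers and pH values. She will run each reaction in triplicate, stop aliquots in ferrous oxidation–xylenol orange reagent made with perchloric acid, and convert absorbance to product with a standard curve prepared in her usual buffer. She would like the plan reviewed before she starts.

The usual approach is one curve for everything, and its flaw is the assumption that excess acid erases differences between samples. It does not. For cumene hydroperoxide in 100 mM Tris–HCl, pH 10 reads about twice as high as pH 8 with 440 mM perchloric acid, and about 1.5 times as high with the conventional 110 mM. A shared curve reports such differences as enzyme activity, and triplicates all carry the same error.

Other buffers and hydroperoxides need their own check. She should freshly dilute one hydroperoxide, ideally her product, to the same concentration in every buffer at every pH. The signals must be linear and well clear of the blank. She should assay triplicates with one reagent batch and subtract each buffer's blank.

Where signals agree with her calibration buffer within acceptable error, her curve stands. Elsewhere, the first fix to try is a separate linear curve made in the same buffer batch, concentration and pH as the reaction. I recommend approving the plan with these steps added.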